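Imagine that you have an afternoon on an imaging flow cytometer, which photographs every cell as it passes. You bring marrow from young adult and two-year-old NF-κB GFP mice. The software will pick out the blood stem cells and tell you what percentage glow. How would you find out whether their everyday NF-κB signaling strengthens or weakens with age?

Use several of the cells' own readouts together: Il6 mRNA and surface IL-6R and TLR4 in fresh stem cells, and phospho-p65 in the broader stem and progenitor pool. Why bother? In one NF-κB GFP line, these rise with age, while separate conventional cytometry finds a smaller percentage of stem cells glowing. Your photographs still yield a count governed by a gate and a cutoff. Do test induction and replating to get to know your reporter, remembering that neither proves why the percentage sinks. Then let the endogenous evidence decide the age question.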